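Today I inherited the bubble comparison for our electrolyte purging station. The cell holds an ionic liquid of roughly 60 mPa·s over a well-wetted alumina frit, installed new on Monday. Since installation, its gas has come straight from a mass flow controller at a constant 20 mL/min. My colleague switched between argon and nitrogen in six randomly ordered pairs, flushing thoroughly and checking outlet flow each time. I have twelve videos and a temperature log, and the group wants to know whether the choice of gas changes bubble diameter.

Bubble sizes from a wetted frit in viscous liquid can depend on whether that frit has previously carried oscillating gas. The reverse pulses seem to draw liquid into the pores, leaving later steady bubbles smaller, possibly until the frit is dried. If oscillation were one of our conditions, I would need all the baselines recorded ahead of it.

But this frit has had only constant forward flow since it was new. There have been no reverse pulses, and the randomized pairs are a sensible defense against drift. I can use all twelve videos.

I'll check the scale calibration, apply the same detection settings throughout and get a number-mean diameter for each video. Then I'll subtract nitrogen from argon within each pair and report the average difference with a paired t interval on five degrees of freedom. I'll also compare the histograms and plot the differences against time and temperature. My write-up will say that these are repeated comparisons on one frit and one fill. Nothing here calls for a rerun.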